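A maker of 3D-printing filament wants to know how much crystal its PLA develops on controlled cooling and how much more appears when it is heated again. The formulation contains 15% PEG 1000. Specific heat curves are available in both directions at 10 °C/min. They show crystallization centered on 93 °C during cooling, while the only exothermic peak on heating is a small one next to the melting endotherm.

Crystals lower a polymer's enthalpy relative to its liquid. Integrating the excess over the blend's liquid heat capacity from the melt, then dividing by the PLA mass fraction, therefore gives the heat H needed to melt them. Each form contributes in proportion to its amount:

H(T) = XαΔhα(T) + Xα′Δhα′(T).

Here Δh = c + 0.74T − 0.0011T² J/g, with T in °C and c equal to 45.7 for α or 20.9 for α′.

One equation cannot fix two unknowns. Setting Xα to zero is tempting, yet PEG brings α growth below 100 °C, and the small conversion exotherm may belong to α′ created gradually by the heating scan itself. That choice would divide by 80 rather than 105 J/g, overshooting by a factor of about 1.3.

Instead, solve one step at a time. For cooling, set Xα′ to zero, so Xα is H/Δhα at its maximum. For heating, carry that value forward, so the extra crystal is Xα′ = (H − XαΔhα)/Δhα′. After conversion, only α remains and H/Δhα applies again.

The cooling assumption has limited direct support, so test it on this filament grade by diffraction.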